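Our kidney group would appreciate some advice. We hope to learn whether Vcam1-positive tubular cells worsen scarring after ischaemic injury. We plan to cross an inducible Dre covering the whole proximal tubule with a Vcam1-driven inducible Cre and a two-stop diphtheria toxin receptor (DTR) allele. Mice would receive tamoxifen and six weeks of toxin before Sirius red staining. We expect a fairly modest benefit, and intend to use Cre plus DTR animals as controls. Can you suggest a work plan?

Add Dre plus DTR littermates to your breeding first. The concern comes from CCl4-injured liver, where mice with Alb-DreERT2 and a two-stop DTR allele acquire very mild zone 1 and 2 fibrosis after four weeks of tamoxifen and toxin, regardless of the subset driver. My bet is that the last stop lets a little receptor through. I wouldn't presume that kidney follows suit, but even slight background could obscure a modest benefit, and your Dre-negative controls would not reveal it.

Take a few Dre plus DTR mice through ischaemia, tamoxifen and all six weeks, half on toxin and half on vehicle. Run toxin-treated mice without Dre alongside. Score coded sections separately for cortex, outer medulla and inner medulla.

If carriers show an excess comparable to your hoped-for benefit, and toxin aggravates it, see whether a smaller dose reduces scarring while still clearing the targets. Keep your Cre plus DTR group if you can. If you find background or must choose one control, I'd back Dre plus DTR littermates treated exactly like the ablation mice.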